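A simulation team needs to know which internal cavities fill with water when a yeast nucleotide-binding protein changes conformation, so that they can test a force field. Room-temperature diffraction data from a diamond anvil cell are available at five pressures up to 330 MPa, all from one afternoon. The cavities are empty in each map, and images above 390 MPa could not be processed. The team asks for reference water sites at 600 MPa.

Locating water requires high-resolution reflections, so begin with what weakens them. Random displacements with variance σ² along the scattering direction multiply intensity at spacing d by

exp(−4π²σ²/d²).

At d = 2 Å, an added disorder of σ = 0.5 Å removes about nine-tenths of the signal. A patchwork of conformers created by fast compression could thus erase diffraction without unfolding anything. The surviving maps would all describe the starting state, and extrapolating them could wrongly predict dry cavities.

If orderly, collective switching is slow, the crystal needs time before that patchwork forms. The working rule, which is empirical and thinly tested, is

P_hold ≈ ⅔ × P_failure = 260 MPa.

Confirm that volume still falls linearly there, then keep a new crystal at that pressure overnight, for 12–16 hours. Check the pressure, continue to 600 MPa, and measure once the cell stabilizes. If diffraction disappears, vary the holding pressure or lengthen the wait with another crystal.

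Supply water sites only after a break in the volume curve supports the transition, comparing against an ambient map in the same medium.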